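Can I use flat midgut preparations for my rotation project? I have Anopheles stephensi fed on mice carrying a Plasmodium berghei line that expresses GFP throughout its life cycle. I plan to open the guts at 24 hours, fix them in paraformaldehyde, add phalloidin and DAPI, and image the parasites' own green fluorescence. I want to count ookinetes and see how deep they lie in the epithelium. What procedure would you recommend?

Best answer: The usual approach is the paraformaldehyde-fixed epithelial sheet, and its weakness is that fixation can stop an antibody from recognising its target. That apparently happens with the anti-Pfs25 clone 32F71 on Plasmodium falciparum ookinetes, where infected guts can look as blank as uninfected controls. You are detecting the parasites by their own GFP, however, so no antibody has to bind. GFP ordinarily remains fluorescent after brief paraformaldehyde fixation, and you can go ahead as planned.

1. Dissect the midguts into cold PBS at 24 hours. Include mosquitoes fed on uninfected blood to show the tissue's autofluorescence.
2. Dip each gut in 4% paraformaldehyde for about a minute to firm it, then return it to PBS. Open it lengthwise and remove the bloodmeal, so that luminal parasites do not inflate the count.
3. Fix the cleaned sheet in 4% paraformaldehyde in PBS for 30–60 minutes at room temperature, then wash it three times.
4. Permeabilise with 0.1% Triton X-100 and stain with DAPI and a red or far-red phalloidin, following the supplier's instructions. Protect the samples from light.
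5. Wash again and mount each sheet flat in antifade medium, noting which face is uppermost.
6. Collect confocal stacks across the whole sheet, using the same settings for infected and control guts.
7. Count each green parasite once by following it through adjacent planes. Use the actin outline to classify it as luminal, within the epithelium or basal.
8. Report counts for each gut, including zeros, and note any torn or missing areas. Keep some mosquitoes for routine oocyst counts around day 10.

Describe the result as GFP-positive parasites, because killed ookinetes lose their fluorescence. For counting and locating those parasites, the fixed sheet is suitable, and you have no need to switch to serial sections or unfixed guts.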